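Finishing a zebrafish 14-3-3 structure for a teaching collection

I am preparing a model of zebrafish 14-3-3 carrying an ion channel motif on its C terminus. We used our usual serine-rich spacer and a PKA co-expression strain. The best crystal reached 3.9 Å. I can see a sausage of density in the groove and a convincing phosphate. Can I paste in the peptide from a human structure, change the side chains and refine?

Best answer: Check whose phosphate that is first. PKA may modify a spacer serine preceding the motif's arginines, and 14-3-3 can hold that stretch backwards. A pasted model could look acceptable either way.

Remove any peptide, recalculate the map, and follow the chain from the conserved C-terminal tryptophan, trying symmetry neighbors as well. Count residues up to the phosphate. If an unbroken route cannot hold enough to reach your channel serine, suspect the spacer. Compare identically refined candidates running both ways. Support for this behavior is still thin, so verify by seeing whether a spacer without serine or threonine changes the density.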